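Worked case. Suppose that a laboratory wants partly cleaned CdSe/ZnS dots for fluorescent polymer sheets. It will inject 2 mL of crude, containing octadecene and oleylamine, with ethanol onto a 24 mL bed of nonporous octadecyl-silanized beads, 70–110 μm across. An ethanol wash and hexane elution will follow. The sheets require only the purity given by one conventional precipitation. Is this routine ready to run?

The familiar objection is that a single pass leaves some oil behind, but a properly run cycle matches about one precipitation, which is all that the sheets need.

Notice instead that one liquid is expected both to deposit the product and to dissolve its surroundings. These tasks conflict whenever the surroundings are what attach the product to its support. The better the liquid cleans, the worse it loads.

Here the attachment is a ligand-rich oil film on the hydrophobic glass. With ethanol present from the start, less film forms, and the dots gather into agglomerates that cannot fasten themselves to the beads. The laboratory would lose dots before elution began, and cast fewer or dimmer sheets.

The routine is ready only once the two tasks are separated. Loading calls for a solvent immiscible with the crude, so the bed is conditioned with methanol and the crude is injected with methanol. The glowing zone should occupy no more than about three quarters of the bed. Taking VE as the volume that elutes 99.5% of a dye pulse, the operator next washes with about 2 VE of methanol. Ethanol's greater extracting power is saved for a final wash of about 0.5 VE, shortened if dots emerge, after which hexane releases the product.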